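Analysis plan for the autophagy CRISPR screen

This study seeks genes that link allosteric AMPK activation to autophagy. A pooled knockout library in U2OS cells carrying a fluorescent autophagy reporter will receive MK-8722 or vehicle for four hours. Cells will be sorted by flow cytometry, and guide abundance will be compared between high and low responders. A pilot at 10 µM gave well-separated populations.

A hit list generated under pilot conditions could mistake energy-stress genes for mediators of allosteric signalling, because 10 µM MK-8722 can compromise respiration and elevate AMP. Recovering AMPK subunits as hits would not distinguish the routes.

We will therefore first test 0.1 to 10 µM under screening conditions, since the window may differ in U2OS cells. The screen will use the minimum concentration producing robust ACC and raptor phosphorylation with near-basal Thr172, even if the populations separate less cleanly. Concentrations that elevate Thr172 will be flagged as possibly stressful.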